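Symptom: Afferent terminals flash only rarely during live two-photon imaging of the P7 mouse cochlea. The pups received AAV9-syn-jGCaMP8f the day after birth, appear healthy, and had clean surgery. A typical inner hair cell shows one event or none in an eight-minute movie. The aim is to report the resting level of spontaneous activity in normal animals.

Likely cause: The terminals probably express too little indicator for small transients to clear the noise. This route can give counts about tenfold below transgenic labelling.

Action: Measure resting activity in Snap25-GCaMP6s mice, or with NeuroD1-Cre and Cre-dependent GCaMP6f. An older sensor that is well expressed serves better here, and neither top titre nor positive staining guarantees enough live signal. Label your current rates as lower bounds. Because the explanation is unproven, check whether dimmer terminals seem quieter, and compare with transgenic pups recorded under the same conditions.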